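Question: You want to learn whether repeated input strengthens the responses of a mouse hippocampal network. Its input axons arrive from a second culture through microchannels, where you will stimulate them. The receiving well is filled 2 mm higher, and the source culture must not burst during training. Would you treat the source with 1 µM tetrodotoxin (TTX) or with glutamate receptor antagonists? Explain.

Model answer: Something must be switched off immediately beside something that must keep working. If both are sensitive to the chosen drug, success depends entirely on containment, and any escape weakens the test itself.

The training input here requires excitable axons, and TTX abolishes excitability. Applied upstream, it cuts evoked downstream responses by about 90% despite opposing flow, probably through seepage into the channels. The receiving network would fire normally by itself yet get little training, and might be judged incapable of strengthening.

I would choose the antagonists, because they suppress upstream synaptic excitation while leaving axons able to conduct. After recording baseline responses, add CPP and CNQX upstream at 50 µM each, maintain the fluid levels, and wait 20 minutes. Run a sham exchange too. Begin training only once test pulses show that upstream responses have gone and downstream ones remain.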